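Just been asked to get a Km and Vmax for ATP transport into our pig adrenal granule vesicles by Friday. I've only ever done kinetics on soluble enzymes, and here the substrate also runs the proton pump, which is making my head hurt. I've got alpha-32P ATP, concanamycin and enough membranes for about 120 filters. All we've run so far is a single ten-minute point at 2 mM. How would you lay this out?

Treat it as ordinary initial rate kinetics, but report apparent constants, because ATP also sets the driving force. Helpfully, the pump usually nears saturation below the transporter's millimolar Km. Chloride matters too: it activates and then inhibits uptake, and its optimum rises with ATP, which can distort your curve. Expect roughly 5 mM at 1 mM ATP, but check in pig vesicles.

1. Spend 24 filters finding the linear range at 5 mM chloride: 0.25 and 8 mM ATP at 1, 2, 5 and 10 minutes, with duplicates and one concanamycin blank each.
2. Spend 24 likewise on 2, 5, 15 and 30 mM chloride at one early time.
3. Spend 48 on the curve at one linear time: 0.25, 0.5, 1, 1.5, 2, 3, 5 and 8 mM ATP, in triplicate, with and without 100 nM concanamycin (preincubate ten minutes). Unless one chloride level suits both ends, interpolate the optimum for each point.
4. Use the last 24 to repeat four concentrations, ideally on another prep.

Use neutralised MgATP with a constant 1 mM excess of magnesium as acetate. Include creatine phosphate and creatine kinase to hold ATP steady. Avoid phosphoenolpyruvate, sulfate and phosphate, which inhibit uptake. Wash filters quickly with ice-cold buffer, and count each reaction mix for its specific activity. Check in the pilot that 8 mM gives enough counts above blank.

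Subtract the matching blanks and fit Michaelis-Menten directly. State your chloride conditions, since the constants apply only to those. If you can, check the potential with oxonol V across the range, which costs no filters, and exclude concentrations where it sags. A healthy potential does not rule out chloride inhibition.

Should the curve not saturate, report the initial slope and a lower limit for Km on Friday.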